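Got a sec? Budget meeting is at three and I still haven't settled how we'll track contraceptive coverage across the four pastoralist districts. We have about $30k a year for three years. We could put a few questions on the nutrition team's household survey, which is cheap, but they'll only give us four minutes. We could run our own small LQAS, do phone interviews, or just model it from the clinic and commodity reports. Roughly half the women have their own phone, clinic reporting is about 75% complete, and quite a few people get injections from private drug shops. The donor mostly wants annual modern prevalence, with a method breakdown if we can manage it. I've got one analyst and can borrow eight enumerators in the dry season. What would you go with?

Go with the nutrition survey, provided it samples all women aged 15 to 49, including mobile households, and not just mothers of young children.

1. Use the four minutes for a private, method-by-method checklist, last injection date and source, which captures drug shops. Read it to everyone, since even implants and injections can go unmentioned. That isn't so everywhere, so compare answers before and after prompting in a pilot.
2. Aim for about 1,000 women a year, giving roughly four points either way overall. Method shares will be rough, and annual changes hard to detect.
3. Provisionally allow $15k for the module and female interviewers, $10k for analysis and $5k for back-checks.

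If their sample won't do, run your own dry-season LQAS with your eight enumerators and pool it with population weights. Phones miss half your women and clinic models miss private injections, so neither should supply the headline figure.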